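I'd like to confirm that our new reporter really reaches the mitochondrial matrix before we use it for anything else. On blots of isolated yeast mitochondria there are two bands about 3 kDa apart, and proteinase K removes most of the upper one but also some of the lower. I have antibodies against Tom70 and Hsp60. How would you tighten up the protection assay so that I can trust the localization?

The upper band is probably exposed precursor and the lower the mature protein, partly digested because some mitochondria are broken. Check whether Hsp60 falls by the same fraction.

Use fresh mitochondria and compare intact, hypotonically swollen (20 mM HEPES, pH 7.4) and 1% Triton X-100 samples, each with and without 50 µg/ml proteinase K for 20 minutes on ice. Stop with 2 mM PMSF, TCA precipitate, and heat promptly in sample buffer.

Add an intermembrane space marker such as Cyb2 or Tim10, because your antibodies can't confirm that swelling opened the outer membrane. A matrix reporter should track Hsp60, surviving swelling and disappearing with Triton, while Tom70 is digested throughout. Folded GFP and aggregates can resist protease, so survival in Triton makes protection uninformative. In that case, try matrix-targeted split GFP.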